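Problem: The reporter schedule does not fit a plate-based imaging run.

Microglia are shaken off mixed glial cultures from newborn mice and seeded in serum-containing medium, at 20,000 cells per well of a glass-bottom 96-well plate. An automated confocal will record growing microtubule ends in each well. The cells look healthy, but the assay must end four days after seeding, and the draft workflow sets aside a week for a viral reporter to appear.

Likely cause: The week comes from general expectations about microglia and single-stranded AAV. With the standard AAV-DJ capsid, these cultures express in one to two days, so neither mRNA nor a specialized capsid should be needed.

Remedy:

1. Obtain single-stranded AAV-DJ expressing an eGFP-tagged plus-tip-binding peptide from CBh.
2. Seed collagen IV-coated wells in DMEM containing 10% FBS and 10 ng/mL CSF-1.
3. The next day, add 5 × 10^4 vector genomes per cell. Volume equals cells × dose ÷ titer, so each well takes 1 µL at 10^12 genomes/mL.
4. Run the plate 48 hours later. Set the instrument for a faint, uniform signal, which suits comet detection, instead of adding virus for brightness.

Verification: Success varies between laboratories, so test each lot at this dose and threefold above and below. Count fluorescent cells and use the lowest dose trackable over five minutes. Inflammatory markers should stay at baseline, but compare Nos2, Ptgs2 and Il1b by qPCR in untreated, virus-only and LPS wells. If the pilot fails, consider another capsid or mRNA.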